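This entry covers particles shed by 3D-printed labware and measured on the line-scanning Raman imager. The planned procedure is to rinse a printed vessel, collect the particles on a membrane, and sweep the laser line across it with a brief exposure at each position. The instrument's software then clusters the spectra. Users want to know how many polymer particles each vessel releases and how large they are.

The imager records a row of spectra at each position, and its software builds particles from neighbouring pixels classed as polymer. Fast point-by-point maps built this way miss polylactide particles and much of their area, apparently through insufficient signal. Line scanning may share the fault, and different labs reach different results, so test it here.

1. Load the membrane lightly and keep it flat, because touching particles merge in photographs.
2. Take darkfield images with over 50 pixels on the smallest target, since very small objects are undercounted.
3. Count and size from these images, tuning an adaptive threshold against hand-drawn outlines. This makes the geometry independent of spectral classification.
4. Park the laser near each particle's centre for about 20 seconds and search the library. Log unmatched particles as unidentified so that they stay in the record.
5. Overlay the normal sweep on a few of those fields, because full coverage alone does not show that every particle was found.
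6. Use the sweep if confirmed counts and outlines agree within your project's tolerance. If they do not, measure the vessels by steps 1 to 4.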